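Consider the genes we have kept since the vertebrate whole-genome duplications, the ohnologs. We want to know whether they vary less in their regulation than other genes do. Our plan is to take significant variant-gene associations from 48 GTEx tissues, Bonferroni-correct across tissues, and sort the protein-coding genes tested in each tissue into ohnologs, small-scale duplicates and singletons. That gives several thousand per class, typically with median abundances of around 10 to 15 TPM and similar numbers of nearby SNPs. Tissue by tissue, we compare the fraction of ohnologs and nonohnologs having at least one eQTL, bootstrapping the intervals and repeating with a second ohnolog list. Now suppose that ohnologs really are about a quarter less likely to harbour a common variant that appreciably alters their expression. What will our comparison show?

The fraction of genes with a detected eQTL is roughly the fraction carrying an appreciable common regulatory variant multiplied by the chance of detecting it. A true deficit should therefore carry through unless the measure saturates, detection differs between classes, or too few genes pass the threshold.

Saturation would matter if nearly every gene had a detectable eQTL, as can happen when tissues are pooled. Here each tissue is scored separately, with roughly 70 to 500 donors and an additional correction. Plausible fractions run from a few percent in small tissues to perhaps 30 or 40% in large ones, well below the ceiling.

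Unequal detection could arise if ohnologs were poorly expressed or had fewer variants to test. However, abundances of 10 to 15 TPM are comfortably measurable, and SNP numbers are similar. Mapping errors among recent small-scale duplicates could add some false eQTLs, but are unlikely to rival a 25% difference, and the singletons provide a comparison largely free of them.

The stricter threshold removes weak signals from both groups, so its main cost is precision. With roughly 5,000 ohnologs and 10,000 other genes, fractions of 15% and 20% differ by five percentage points against a standard error of about 0.65 points. In a small tissue, 3% against 4% gives a one-point gap against an error of about 0.3, which is still usually detectable.

The comparison should therefore show fewer ohnologs with an eQTL in all or nearly all tissues, at roughly 0.75 to 0.8 times the nonohnolog fraction. The absolute gap will be widest and the bootstrap intervals most clearly separated in well-sampled tissues, while a few small tissues may be inconclusive. The second ohnolog list should give much the same result.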